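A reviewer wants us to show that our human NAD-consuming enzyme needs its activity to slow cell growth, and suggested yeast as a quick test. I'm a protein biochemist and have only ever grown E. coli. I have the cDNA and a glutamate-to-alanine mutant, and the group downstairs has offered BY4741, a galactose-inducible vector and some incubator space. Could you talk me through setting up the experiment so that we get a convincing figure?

Use a spot assay comparing empty vector, wild type and mutant on glucose and galactose. Allow two weeks.

1. Clone both cDNAs with the same small tag, propagating them in E. coli as usual.
2. Transform BY4741 by the lithium acetate/PEG method, using about 500 ng plasmid and 40 minutes at 42°C. Plate on glucose dropout medium matching the marker (minus uracil for URA3), and allow three days at 30°C.
3. Grow three colonies per construct in selective 2% raffinose, which neither represses nor induces. This can take two days. If wild-type colonies are small or scarce, use glucose instead to avoid selecting suppressors, and wash before use. Filter-sterilize your sugars.
4. Adjust to OD600 0.5, make five tenfold dilutions, and spot 5 microliters onto well-dried selective plates containing 2% glucose or 2% galactose. Photograph after two to four days.
5. Induce parallel raffinose cultures with 2% galactose for four to six hours. Blot for the tag, lysing with 0.1 M NaOH for five minutes before pelleting and boiling in sample buffer. Measure NAD+ in these cultures too.

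A convincing figure usually shows equal growth on glucose, inhibition and NAD+ loss only with wild type on galactose, and comparable mutant expression. The promoter leaks, though, so a very potent enzyme may inhibit even on glucose. If only wild type does so across all three colonies, that supports a need for activity, even if both inhibit on galactose.

If both proteins inhibit, lower expression and check the mutant for residual activity. If neither does, confirm expression, then try a high-copy vector or a construct lacking any autoinhibitory domain.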